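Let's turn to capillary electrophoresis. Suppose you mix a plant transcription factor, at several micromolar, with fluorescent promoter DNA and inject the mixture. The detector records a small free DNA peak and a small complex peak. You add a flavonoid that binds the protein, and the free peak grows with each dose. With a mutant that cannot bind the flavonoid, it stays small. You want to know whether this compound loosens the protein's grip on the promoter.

Account for all the DNA first. Using an internal standard, compare both peak areas with a DNA-only run, allowing for migration time and fluorescence changes. Precipitated DNA may never reach the detector. If free DNA grows while the complex holds steady, your flavonoid may simply be preventing precipitation. That takes ligand binding too, so the mutant settles nothing. Spin the mixtures, check that little material is lost, and measure Kd in solution. Say "release" only if the flavonoid increases Kd clearly beyond both replicate noise and the effect of a nonbinding analogue.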